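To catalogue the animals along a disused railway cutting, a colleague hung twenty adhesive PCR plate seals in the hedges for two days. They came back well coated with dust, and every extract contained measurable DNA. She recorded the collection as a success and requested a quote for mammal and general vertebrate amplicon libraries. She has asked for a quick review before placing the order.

Hold the order, amplify a few extracts and run a gel. Plate seals tend to give multiple off-target bands with either primer pair, however promising the dust looks. Different kits, lysis times and inhibitor removal are unlikely to cure this, and what such products yield when sequenced is unknown. If the lanes are messy, resample with dry sterile cotton gauze and extract with DNeasy Blood & Tissue. Substituting paraffin gauze or another kit could roughly halve the species list. Evidence is limited, so confirm clean bands from the cotton too.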